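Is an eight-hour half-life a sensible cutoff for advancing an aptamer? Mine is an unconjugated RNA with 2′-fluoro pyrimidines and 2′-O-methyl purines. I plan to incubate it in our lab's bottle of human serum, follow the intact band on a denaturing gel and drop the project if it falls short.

**Best answer:** Your bottle could decide the verdict, since half-lives for this chemistry can differ more than tenfold between human sera. Add at least three separate sera, handled identically and not heat-inactivated. Incubate duplicates at 37 °C, sampling at 0 and 15 minutes and 1, 4 and 24 hours. Include pegaptanib's non-PEGylated oligonucleotide to gauge each serum's harshness, though beating an eye drug doesn't establish systemic stability. If half-lives spread severalfold, try keeping the panel and reporting each serum separately. If they agree, use your bottle for routine work.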